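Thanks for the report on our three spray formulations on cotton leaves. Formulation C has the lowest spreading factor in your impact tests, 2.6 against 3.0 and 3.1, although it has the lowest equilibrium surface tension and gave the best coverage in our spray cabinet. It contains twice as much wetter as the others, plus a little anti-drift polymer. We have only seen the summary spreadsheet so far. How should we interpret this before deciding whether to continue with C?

I'd continue with C. A lower impact spreading factor is quite compatible with better coverage, and your cabinet result is closer to what matters in the field. The factor normally describes the drop's maximum width relative to its initial diameter, reached within a few milliseconds. Coverage also depends on how much liquid stays on the leaf and how far it creeps afterwards.

The likeliest explanation is that C's extra wetter acts mainly after impact. Surfactant needs time to reach newly created surface, so equilibrium surface tension is a poor guide to those first milliseconds. Meanwhile, the polymer or extra wetter may raise viscosity enough to trim the initial spread. Anti-drift polymers also tend to slow retraction and suppress bouncing, which improves retention. If so, there is nothing to fix.

Another possibility is that the impacts weren't equivalent. A liquid with lower surface tension drips from the same needle in smaller drops, which have a lower spreading factor at the same speed. The summary figures alone can't separate these explanations, so ask for the individual drop diameters, speeds and scatter, plus a few videos per formulation. Check the diameters and speeds first, and if C's are lower, the comparison needs repeating at matched values. If they match, look for less recoil or rebound with C, and check that the gap exceeds the variation between leaves.

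If the drops were pipetted, C's extra wetter may also have made them trap air, which inflates the imaged initial diameter and so lowers the factor. To check, look for bubbles before impact and compare imaged diameters with those calculated from the dispensed liquid volume. If C's drops are oversized, rank the formulations by wetted area at equal liquid volume, ideally using bubble-free drops.

Before committing, I'd run one more cabinet comparison with a tracer dye, using your intended nozzle, pressure and application rate. Measure both coverage and deposit per unit area on at least ten leaves per formulation, and include C without polymer to show what that ingredient contributes. Use real cotton leaves, because water-sensitive paper won't reproduce their wetting.

If C matches or beats the others on deposit and keeps its coverage advantage, take it into efficacy and crop safety trials. If you see run-off or leaf scorch, try an intermediate wetter rate before abandoning it.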